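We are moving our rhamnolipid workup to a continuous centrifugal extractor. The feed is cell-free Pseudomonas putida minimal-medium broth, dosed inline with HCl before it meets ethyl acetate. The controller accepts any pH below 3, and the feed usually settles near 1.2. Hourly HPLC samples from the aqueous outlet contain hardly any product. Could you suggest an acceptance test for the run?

Your controller has no lower pH limit. Excess acid, like too little, promotes an interphase that can survive centrifugation and apparently traps product, even while the aqueous outlet looks excellent.

Control at pH 3.0, correcting overshoot with NaOH upstream of the solvent. Base acceptance on steady-state recovery: organic outlet concentration times measured organic outflow, divided by feed concentration times feed flow. Retain any deposits from the rotor.

The optimum is unverified for your equipment, so compare pH 2, 3, 4 and 5, and select the highest recovery with the least buildup.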